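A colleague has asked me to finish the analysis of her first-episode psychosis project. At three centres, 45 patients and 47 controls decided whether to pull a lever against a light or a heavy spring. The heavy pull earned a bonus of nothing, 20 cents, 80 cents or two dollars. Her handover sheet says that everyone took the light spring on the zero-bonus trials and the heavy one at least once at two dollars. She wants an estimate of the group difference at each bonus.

My first thought is whether these group means will describe people who actually weighed the offers. That fails when some participants go heavy throughout, even for no gain, and more of them are patients. Patients then appear unusually willing at small rewards, while reluctance at large rewards gets covered up. The remedy would be to tally those people per group and show the comparison both including and omitting them. Reports of this are mixed, so the sample in hand has to decide.

Her sheet tells me that everybody went light when the bonus was zero. That rules out an always-heavy subgroup. Since everybody also went heavy at some point, there is no always-light subgroup either.

So the standard analysis stands, with all participants kept. I will model trial choices by mixed logistic regression, entering group, bonus, group by bonus, age, sex and centre, and letting intercepts and slopes vary by person. She will get the four group contrasts and the top-minus-bottom contrast, each with its confidence interval.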